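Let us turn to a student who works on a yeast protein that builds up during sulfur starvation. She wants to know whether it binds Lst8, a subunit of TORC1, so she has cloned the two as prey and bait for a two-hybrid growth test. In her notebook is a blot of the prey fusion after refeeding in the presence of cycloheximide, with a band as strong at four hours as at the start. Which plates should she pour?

A starvation protein should make you pause, because some are destroyed by the proteasome as soon as cells are fed, and agar feeds them. For those, you would put MG-132 in the plates, with a little SDS for uptake, to keep the prey around long enough to report binding. But look at her blot. Her fusion lasts for hours in fed cells without any new synthesis, so there is nothing to rescue. She should pour ordinary dropout plates, spot her pair beside positive and negative controls, and compare growth after three days.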